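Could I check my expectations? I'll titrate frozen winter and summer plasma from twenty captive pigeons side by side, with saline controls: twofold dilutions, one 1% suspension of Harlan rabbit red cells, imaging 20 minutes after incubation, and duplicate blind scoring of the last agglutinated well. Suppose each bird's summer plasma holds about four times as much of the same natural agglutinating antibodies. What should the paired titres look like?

An agglutination titre finds the dilution at which there is just enough antibody left to cross-link the red cells. Each well halves the concentration, so twice as much of the same antibody carries the endpoint one well further, and four times as much carries it two.

Where that endpoint falls also depends on the cells. Could the supplier matter? Rabbit cells from another source might differ in antigen density or condition, and so need more or less antibody to clump. But you're using one suspension for everything, side by side, and the antibodies are the same in both seasons. Any change in cell sensitivity would move a bird's two endpoints together and leave the gap between them intact.

So each bird's summer plasma should agglutinate about two wells beyond its winter plasma, which is two log2 units, or a fourfold higher reciprocal titre. A bird ending at 1:8 in winter should end near 1:32 in summer, and one at 1:32 should reach about 1:128. Because endpoints are read in whole wells and the last one can be borderline, a few pairs may differ by one or three wells, but the average across twenty birds should be close to two. The saline controls should show no agglutination.

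If you plot summer against winter log2 titres, the points should run parallel to the line of equality, about two units above it.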